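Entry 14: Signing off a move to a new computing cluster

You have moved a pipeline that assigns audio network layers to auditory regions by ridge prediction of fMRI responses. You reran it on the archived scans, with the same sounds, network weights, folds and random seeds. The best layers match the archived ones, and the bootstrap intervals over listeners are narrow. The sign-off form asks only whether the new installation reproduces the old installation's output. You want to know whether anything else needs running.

Assessment: An ordinary comparison of old and new outputs is sufficient.

Narrow intervals can mislead when they are used to argue that a region corresponds to a particular layer. Regression reweights units, while representational similarity analysis takes them as they come, so each can reliably select a different layer. A claim about correspondence therefore needs both, with their agreement compared against each one's reliability.

Your form asks whether one calculation gives the same answer on two installations. The metric is part of the calculation being copied, so there is no choice of metric for the conclusion to depend on. Adding a second would tell you nothing about whether the move worked.

Procedure:

1. Confirm by checksum that the scans, region masks, sounds and network weights match the archive.
2. Check the logs to make sure the new run recomputed its results. Cached activations or fitted models could produce a match without exercising the new installation.
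3. Compare the time-averaged activations for each layer, using a numerical tolerance suited to the precision of the calculation. Different hardware and libraries can alter the final digits.
4. Compare the selected ridge penalties, held-out predictions and voxel scores. Matching winners alone can conceal a shift that affects all scores equally.
5. Compare each participant's median best layer per region, followed by the bootstrap intervals. If an individual voxel has switched layers, see whether its top two scores were tied within tolerance.
6. Trace any larger discrepancy to the first stage where it appears. Audio resampling, layer numbering and changed library defaults are sensible places to look.
7. Save the software versions, tolerances and comparison logs with the form.

Resolution: If these checks pass, sign off. State that the new installation reproduces the archived ridge-based assignments and intervals, and return the pipeline to service.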